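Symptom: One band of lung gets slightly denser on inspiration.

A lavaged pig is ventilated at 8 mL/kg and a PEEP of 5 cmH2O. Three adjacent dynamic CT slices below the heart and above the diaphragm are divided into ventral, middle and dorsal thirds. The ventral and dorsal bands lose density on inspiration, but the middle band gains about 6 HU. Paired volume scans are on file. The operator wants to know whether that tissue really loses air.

The middle third is where lung moves furthest caudally after lavage. At this level, porcine lung typically grows about 3 HU denser per millimetre towards the hila. Inspiration thus delivers denser tissue to the plane, shrinking real falls and sometimes turning a small one into a rise.

To resolve it, work band by band.

1. Remove large vessels and bronchi consistently, since small inclusions shift the mean.
2. Regress inspiratory density on position across the dynamic slices. Call the slope g, counting cranial as positive. Avoid breath-hold images here, as recruitment may alter it.
3. Deformably register expiration to inspiration in the volume scans, confirm alignment, and measure the band's mean caudal movement d.
4. Subtract g × d from the observed inspiratory change.

For example, if g is 3 HU/mm and d is 6 mm, +6 HU becomes −12 HU, suggesting that the tissue gained air.

Results elsewhere are inconsistent, and the formula has no direct validation. Verify it by comparing tracked tissue with the fixed plane in your volumes, and meanwhile treat the rise as a possible artefact.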